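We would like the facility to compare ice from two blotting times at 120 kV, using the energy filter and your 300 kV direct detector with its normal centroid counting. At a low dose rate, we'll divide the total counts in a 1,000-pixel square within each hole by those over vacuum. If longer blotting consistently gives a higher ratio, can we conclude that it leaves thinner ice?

Your method locates each signal by averaging over its extent, and any faint fringe on one side will skew such a location. At this voltage that affects large electron events, probably because of backscatter. For fine structural work, their brightest pixels serve better than their centroids, and their evenly filled footprints better again.

The error matters only if the answer depends on exactly where electrons land. You are summing a square 1,000 pixels wide, and an electron misplaced by a pixel or two still counts once. The few shifted across its boundary go in both directions.

So yes, consistently higher transmission would indicate thinner ice. We'll use normal centroid counting.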